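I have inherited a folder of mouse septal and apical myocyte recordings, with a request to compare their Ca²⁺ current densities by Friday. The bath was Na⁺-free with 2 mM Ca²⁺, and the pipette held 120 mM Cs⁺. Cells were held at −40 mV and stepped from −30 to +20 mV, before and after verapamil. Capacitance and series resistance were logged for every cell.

Do these solutions give me any reason to record again? Internal Cs⁺ causes trouble when the target is the small Ca²⁺ current through Na⁺ channels. Those channels open on stepping from a very negative potential, and Cs⁺ leaving through them can cancel the Ca²⁺ coming in. That experiment needs an impermeant internal cation such as N-methyl-D-glucamine.

These cells, however, were held at −40 mV. Their Na⁺ channels were already inactivated, so that exit for Cs⁺ was shut. The verapamil-sensitive current under this protocol is L-type current, and Cs⁺ is doing its ordinary job of suppressing K⁺ currents. I can use the files as they are.

I will check that series resistance stayed steady and look for rundown before the drug went on. Then I will subtract each verapamil sweep from its control, measure the inward peak and divide by capacitance. Friday's figure will show the current–voltage curves for both regions, labelled as L-type density, with statistics that account for cells coming from the same mouse.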